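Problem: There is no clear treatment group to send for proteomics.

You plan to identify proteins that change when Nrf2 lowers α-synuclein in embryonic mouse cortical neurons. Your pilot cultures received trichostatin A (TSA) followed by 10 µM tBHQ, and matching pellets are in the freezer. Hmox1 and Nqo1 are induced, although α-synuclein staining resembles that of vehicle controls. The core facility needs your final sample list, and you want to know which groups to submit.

Likely cause: The activator may be unsuitable, so hold the pellets. From about 10 µM, tBHQ stresses neurons independently of Nrf2 and starts to kill them. It can induce Nrf2 targets without lowering α-synuclein, perhaps because oxidative stress promotes aggregation. That explanation is unproven, and a small benefit remains possible, but you risk profiling stressed cells that lack the effect you want to explain.

Remedy: Select the activator before collecting new samples.

1. Prepare astrocyte cultures and separate astrocyte-free neuronal cultures. Treat both for 8 hours with vehicle, CDDO-TFEA at 5, 50 and 250 nM, or tBHQ at 1, 10 and 50 µM.
2. Measure Srxn1 by qPCR in the astrocytes. Neurons cannot report activation while their Nrf2 gene is repressed.
3. Measure Jun in the neurons, and count survivors in parallel wells at 24–48 hours.
4. Compare neuronal stress between doses that induce Srxn1 equally. This is the deciding step. Keep an effective dose that causes neither Jun induction nor death. Expect 250 nM CDDO-TFEA to match 50 µM tBHQ without those harms, but verify this, because it is also an electrophile.
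5. Give fresh neurons 1 µM TSA for 8 hours, then the selected activator for 24 hours. Confirm that TSA raises Nrf2 mRNA and that the pair induces Hmox1 and Nqo1.
6. Check that α-synuclein falls only with both drugs, and that Nrf2 knockout abolishes the fall.
7. Repeat in fibril-seeded neurons, expecting roughly half the aggregate staining. Phospho-Ser129 and Triton-insoluble α-synuclein should decline, with soluble monomer and synaptic α-synuclein preserved.

Then submit vehicle, each single drug and the validated combination from both genotypes. Treat the hits as candidates from short-term cortical culture. A lower burden does not by itself establish faster degradation.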